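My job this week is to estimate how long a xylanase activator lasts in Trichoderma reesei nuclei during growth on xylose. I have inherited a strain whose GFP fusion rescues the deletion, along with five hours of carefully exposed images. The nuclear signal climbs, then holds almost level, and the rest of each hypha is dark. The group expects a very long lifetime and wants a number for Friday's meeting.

What am I actually timing? A plateau could reflect ongoing synthesis, but it could also be protease-resistant GFP left behind by destroyed activator. Free GFP seems to escape these nuclei poorly, so the dark hyphae settle nothing. The evidence for that is thin, and I can check by imaging a GFP-only strain.

Above all, I need a Western blot matched to the images. I will freeze biomass at each imaging time, extract cold with protease inhibitors, load 20 µg per lane, and probe for GFP down to 27 kDa. Untagged and lightly loaded GFP-only samples will identify the bands, and a stable fusion will help expose extraction damage.

Using unsaturated exposures, I will track loading-normalized full-length signal and its share of all GFP-specific bands. A falling share means I must take abundance from the full-length band. For lifetime, I will add cycloheximide, starting around 50 µM, and compare that band's decay with the fluorescence. A specifically nuclear figure needs nuclear fractions. Until then, I can only report persistent fluorescence, with intact activator possibly falling.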